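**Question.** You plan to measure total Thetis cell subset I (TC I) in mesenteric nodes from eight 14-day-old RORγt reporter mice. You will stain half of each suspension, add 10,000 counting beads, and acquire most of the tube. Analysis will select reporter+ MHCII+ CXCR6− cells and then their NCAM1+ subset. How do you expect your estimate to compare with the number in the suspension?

**Model answer.** Leaving some sample unacquired is the obvious concern, but the beads correct for it.

They cannot correct for making one property compulsory when some true targets lack it. Such rules lose the same class every time. A peptide search permitting only two uncut sites likewise never finds the longer products of an incomplete digest.

Here the compulsory property is reporter signal, and TC I are known to express the least RORγt of any Thetis subset. At this age and site, expect an estimate 40–50% too low. RORγt-Cre fate mapping would not recover most of the shortfall.

Instead, count every live, single CD45+ cell that is lineage-negative, CXCR6−, MHCII-high and NCAM1+, setting NCAM1 with a fluorescence-minus-one control. Multiply events by 10,000 divided by beads acquired, then divide by 0.5. Only afterwards display the reporter, which should mark roughly 50–60% of the gate.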